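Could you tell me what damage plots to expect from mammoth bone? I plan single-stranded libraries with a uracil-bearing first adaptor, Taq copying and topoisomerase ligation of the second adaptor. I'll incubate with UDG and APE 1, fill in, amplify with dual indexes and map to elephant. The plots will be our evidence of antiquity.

Your evidence has to pass through a treatment designed to remove something else. Treatments often reach further than intended, and what they take then seems never to have been there. People studying mitochondrial import meet this when they precipitate and unfold a protein to help it enter: with strong targeting sequences, import can fall, probably because attached helper proteins are stripped off.

Your UDG is meant for adaptor dimers, but the mammoth's deaminated cytosines are uracils too, and the Taq copy is still unfinished when it acts. Expect C-to-T to rise at the 5′ end and stay nearly flat at the 3′ end. We don't know why only one end suffers. Yield and mapping rate will look fine, leaving your case for antiquity needlessly weak.

To keep both rises, reorder the adaptor, HPLC-purified and 5′-phosphorylated, with an abasic dSpacer where the uracil was. Leave out both enzymes, fill in for five minutes at 72°C, and amplify with a uracil-tolerant polymerase. Dimers are still suppressed, though less well at very low input, so try a blank and an input titration first.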